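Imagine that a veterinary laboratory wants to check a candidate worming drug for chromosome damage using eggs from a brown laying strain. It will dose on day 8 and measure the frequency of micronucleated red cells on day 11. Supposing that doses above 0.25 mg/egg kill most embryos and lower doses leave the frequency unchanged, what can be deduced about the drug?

Let T be the highest dose leaving at least 40% of eggs viable, and let M be the lowest dose that would detectably increase micronuclei. Detection requires M ≤ T. A flat response therefore fits either an inactive drug or a genotoxin with M > T. Deaths prove exposure but cannot distinguish these cases.

It follows that raising T may uncover a response. Moving treatment to day 9 raises it about tenfold for benzo[a]pyrene and turns its false negative positive. Dose is the likeliest reason, but an older embryo or a shorter sampling interval might also change M. As a practical approximation, retest whenever a negative has strong day-8 toxicity below 1 mg/egg.

The benefit is sparsely tested, and only in White Leghorns. In one batch of brown eggs, compare solvent controls with benzo[a]pyrene at its day-8 limit on day 8, that dose on day 9, and tenfold more on day 9. If day 9 yields only deaths or no response, calibrate locally first.

Since 0.25 is below 1, withhold the negative. Step upward to find the drug's day-9 T, administer it once that day, and sample on day 11.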